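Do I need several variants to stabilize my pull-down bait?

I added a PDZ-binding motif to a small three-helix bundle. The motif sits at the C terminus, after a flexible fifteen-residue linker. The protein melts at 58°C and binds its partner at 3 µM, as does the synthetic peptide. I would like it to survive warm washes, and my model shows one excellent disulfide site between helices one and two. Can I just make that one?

Yes, make that one. Comparing several locations matters when the helices hold a grafted motif in shape. In those designs, even a distant disulfide may realign the helices and improve affinity more than tenfold. Your motif hangs from a flexible linker and binds like the free peptide, so helix packing does not set its geometry, and a crosslink has nothing there to correct. Confirm that the bond forms and the protein stays monomeric, do your routine binding check against the parent, and see whether it survives the washes.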